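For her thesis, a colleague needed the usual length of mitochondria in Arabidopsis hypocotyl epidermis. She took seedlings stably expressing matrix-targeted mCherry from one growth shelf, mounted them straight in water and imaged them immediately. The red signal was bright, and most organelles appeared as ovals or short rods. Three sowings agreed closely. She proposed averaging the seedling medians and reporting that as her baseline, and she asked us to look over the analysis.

Her plan is sound. Bright, repeatable images of red mitochondria deserve a second look when the color comes from MitoTracker Red, because that dye can increase apparent size and elongation in Arabidopsis. In that case, agreement among sowings offers no protection, since all of them have been stained.

Here the fluorescence comes from a protein the plants make themselves, and the seedlings went directly from the shelf into water. No dye was present to bias the lengths. A mock-staining control or a dye titration would have nothing to test, and her material is already the appropriate kind for a baseline.

She should proceed with the same segmentation settings for every image, take one median per seedling, and report the mean with a confidence interval based on seedlings. Her methods should name the reporter, cell layer and light conditions. As with any reporter, a major claim about shape would merit confirmation with a marker targeted elsewhere in the organelle. The baseline can go into the thesis as she proposed.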